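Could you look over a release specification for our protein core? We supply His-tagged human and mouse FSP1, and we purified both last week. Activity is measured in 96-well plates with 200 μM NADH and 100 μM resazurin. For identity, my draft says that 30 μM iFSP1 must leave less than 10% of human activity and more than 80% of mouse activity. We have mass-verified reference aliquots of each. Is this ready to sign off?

Change the mouse criterion first, because it would probably fail good protein. Although iFSP1 spares mouse FSP1 in cells, it inhibits the purified enzyme with an IC50 near 13 μM, against about 0.33 μM for human. Your dose should leave only around 30% of mouse activity.

Titrate both reference aliquots over 0.01–100 μM, if soluble, at your stated substrate concentrations. Fit the blank-corrected rates, relative to DMSO, to 1/[1 + ([I]/IC50)^h], where h is the Hill slope. Put the identity well at the square root of the product of the two IC50 values. That should be near 2 μM, leaving approximately 14% for human and 86% for mouse.

If the 30 μM well must stay, start with limits of at most 10% for human and 15–50% for mouse, and count it as weak evidence of species. Those limits are unvalidated. Set final limits for both wells from independent runs with both references on the plate, confirming that their ranges stay apart. Send any lot that falls between them for intact mass.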